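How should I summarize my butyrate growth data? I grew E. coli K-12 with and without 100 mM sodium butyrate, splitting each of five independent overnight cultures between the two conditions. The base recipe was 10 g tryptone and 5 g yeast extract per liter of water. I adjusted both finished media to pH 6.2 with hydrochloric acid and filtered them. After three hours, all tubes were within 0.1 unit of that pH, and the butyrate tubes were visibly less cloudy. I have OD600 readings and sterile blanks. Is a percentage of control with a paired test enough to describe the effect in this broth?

Yes, that analysis suits your experiment.

The setup that needs more work is one where a concentrated buffer, such as 100 mM phosphate, is added to hold the pH. A buffer can leave the control growing normally while greatly strengthening an organic acid's effect. In that case you would test both conditions without buffer and at several concentrations of it. Your recipe has no added buffer, so there is none to exaggerate the result. Your pH also held, which leaves no reason to introduce one.

You can proceed as follows.

1. Confirm that the readings fall within your spectrophotometer's linear range, since readings above it understate the denser cultures.

2. Subtract the matching sterile blank from every reading, using the butyrate blank for butyrate tubes and the plain blank for controls.

3. For each overnight culture, calculate R = corrected butyrate OD / corrected control OD. This gives five independent ratios. Average any repeat readings of a tube beforehand.

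4. Take the natural logarithm of each ratio, and calculate the mean m and standard deviation s of those five values.

5. Report exp(m) as relative turbidity. Its 95% confidence interval is exp(m ± 2.776 × s/√5). Multiply by 100 to express these as percentages of control.

6. For a P value, compare t = m/(s/√5) with a t distribution on four degrees of freedom. This is the paired t test on log readings.

7. Plot all five pairs, and give the recipe, incubation time, and starting and final pH alongside them.

Describe the result as the effect of 100 mM sodium butyrate on three-hour turbidity in this broth at pH 6.2. Include the pH because it sets the fraction of butyrate that is undissociated and readily enters cells. You need no further cultures to answer the question you asked.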